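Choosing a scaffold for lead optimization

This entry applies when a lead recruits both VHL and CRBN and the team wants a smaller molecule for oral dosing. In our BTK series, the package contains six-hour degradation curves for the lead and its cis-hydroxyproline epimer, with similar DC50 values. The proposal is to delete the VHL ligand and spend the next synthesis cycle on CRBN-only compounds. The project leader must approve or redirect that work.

1. Hold the deletion until VHL's contribution is known. An epimer that reaches higher levels inside cells can keep pace through CRBN alone, and a trimmed compound may not inherit that advantage.

2. Profile the intact lead in matched wild-type, VHL-knockout and CRBN-knockout cells. This step carries the decision because the chemistry stays constant. Include independent clones to guard against clonal artifacts.

3. Fit each time course to F(t) = 1 − Dmax × (1 − exp(−λt)), where F is the BTK fraction remaining. Take λmax from the plateau of λ against dose, omitting hook-effect doses. Endpoints alone can conceal slower degradation.

4. Measure CRBN engagement for lead and epimer, bracketing six hours, and compare IC50(live)/IC50(lysed). With equal lysed values, a lower epimer ratio suggests that exposure flattered its DC50. Precedent is sparse, so this needs checking in each series.

5. Approve the deletion if losing VHL leaves the lead's potency and λmax intact in relevant cells. If either deteriorates substantially, retain the arm or budget for recovering that activity. If CRBN loss costs less, consider trimming that arm instead.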